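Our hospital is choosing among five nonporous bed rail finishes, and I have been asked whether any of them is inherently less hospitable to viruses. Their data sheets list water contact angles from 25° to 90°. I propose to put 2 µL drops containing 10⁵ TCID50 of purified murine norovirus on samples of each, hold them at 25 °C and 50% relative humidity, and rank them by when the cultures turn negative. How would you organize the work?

Begin with just the most and least wettable finishes, because your drops will cover different areas on them. On plain glass, purified feline calicivirus lasts about a fifth as long when a dose covers ten times the area. I expect spreading to account for some of any gap between your finishes too, though I would give up that view if equalizing virus per area left the gap unchanged.

1. Photograph 2 µL drops beside a scale on all five finishes. Record the wetted area and the drying time.
2. Calculate density as concentration × volume / wetted area.
3. On the two extremes, prepare one series with identical drops and another with matched densities. For the latter, concentration equals target density × footprint / drop volume. If the footprints were 3 and 10 mm², a target of 10⁴ TCID50/mm² would require 1.5 × 10⁴ and 5 × 10⁴ TCID50/µL.
4. Titrate replicates immediately after drying and compare the fractions recovered. Virus that is hard to rinse off can be mistaken for virus that has been inactivated.
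5. Under your chosen conditions, sample from deposition until nothing is detectable.
6. Fit log titer against log time, omitting time zero. Report when each curve reaches the same detection limit, with confidence intervals.

The decisive comparison is the size of the gap in the two series. Whatever matching removes can be assigned to density. A gap that remains with equal recovery indicates a drying or material effect, and the adjustment cannot separate those two because it does not equalize drying times.

Extend matching to all five finishes only if it makes a difference in this pair. Keep the identical-drop ranking as well, since real splashes are free to spread. Give purchasing that ranking with its densities, and describe no finish as inherently antiviral on the ranking alone.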